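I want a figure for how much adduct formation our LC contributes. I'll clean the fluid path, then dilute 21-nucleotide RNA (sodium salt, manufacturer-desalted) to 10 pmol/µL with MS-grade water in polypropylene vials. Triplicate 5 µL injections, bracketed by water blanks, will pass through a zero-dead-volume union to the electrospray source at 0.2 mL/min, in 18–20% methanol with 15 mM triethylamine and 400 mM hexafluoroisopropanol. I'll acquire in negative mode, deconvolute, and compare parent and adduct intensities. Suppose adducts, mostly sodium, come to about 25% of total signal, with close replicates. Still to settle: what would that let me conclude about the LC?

Let's follow the sodium from the tube. Manufacturer desalting removes much of the free salt, but a sodium salt still carries its counterions. With about 20 phosphates per strand, your 10 µM RNA brings roughly 200 µM sodium, or 1 nmol per injection. Water and polypropylene should add little, but remove none.

In the flow path, triethylammonium can displace sodium from the backbone. A column would then retain the RNA while that sodium washed ahead. Your union separates nothing, so both reach the source together, where shrinking droplets concentrate them again. Excess triethylamine suppresses adducts but needn't eliminate them.

Is that enough to matter? A 25% adduct signal requires only roughly 0.3 to 0.5 sodium per strand, about 2% of what you supplied. Even after tenfold dispersion, the sample contributes around 20 µM, probably more than a clean system does. Reagents and hardware may add some, but the spectrum cannot distinguish their sodium from yours. Water blanks contain no RNA to form adducts, and close replicates only show repeatability.

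You could therefore conclude that this sample, mobile phase, LC and source together give 25% adducts. That is at most a loose ceiling on the LC's contribution in this configuration, and the sample could explain most of it. To get your figure, exchange the RNA into an ammonium or triethylammonium form, then compare the LC path with infusion through a clean, metal-free line, matching mobile phase, flow, concentration at the source and source settings. The difference estimates what the LC adds.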